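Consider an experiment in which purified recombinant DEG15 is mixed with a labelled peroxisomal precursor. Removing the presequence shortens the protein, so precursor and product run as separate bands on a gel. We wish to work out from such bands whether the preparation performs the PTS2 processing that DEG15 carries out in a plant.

The usual approach accepts mature glyoxysomal malate dehydrogenase (gMDH) as proof. Its flaw is that a band records a cut without identifying the activity responsible.

Begin with what can produce that band. Specific processing can, but so, reportedly, can one unrelated protease, and there may be others. We therefore need further substrates that true processing should mature, namely thiolase and citrate synthase precursors. These add information, since N-terminally tagged Arabidopsis DEG15 from E. coli is reported to cut neither, despite cutting pre-gMDH.

A band could also come from the lysate or a contaminant. Hence each substrate needs a buffer-only and an inactive-enzyme control.

This gives the first experiment. Clear reticulocyte translations of the three 35S-labelled precursors for 20 min at 50,000 × g. Having chosen enzyme and calmodulin concentrations, add 10 µL enzyme to 10 µL substrate in 2 mM Ca2+ plus calmodulin, or in 2.5 mM EDTA/EGTA. Allow 3 h or a night at 30 °C before SDS-PAGE.

Now consider a missing band. Product requires both a competent enzyme and a cleavable substrate, so its absence cannot say which was lacking. A batch that cuts only pre-gMDH must accordingly be run beside a natural source of DEG15, non-denatured wild-type cotyledon extract. Because extracts contain other proteases, deg15 knockout extract must accompany it.

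If wild type alone matures the other precursors, they are cleavable, and the batch is deficient or lacks a plant factor. Change source or use plants. If wild type fails or the knockout matches it, nothing follows about the batch, and plants remain. There, express DEG15 with an intact C-terminal PTS1 in stable knockout lines and immunoblot gMDH and thiolase. Full-length protein restores both cuts, and a failing variant is interpretable only if detected.

The acceptance rule follows: proceed with the batch when all three products appear and the controls lack them.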